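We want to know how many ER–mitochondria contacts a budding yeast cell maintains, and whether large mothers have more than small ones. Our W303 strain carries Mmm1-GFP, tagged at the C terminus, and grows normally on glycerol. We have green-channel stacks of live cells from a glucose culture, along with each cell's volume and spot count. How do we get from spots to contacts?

Start from what makes a spot. Mmm1 is anchored in the ER, and its tagged form can cluster without a mitochondrion or its ERMES partners. A cell's count is therefore N = C + S, where C counts assembled tethers and S counts strays.

If a fraction p of cells have strays, averaging k each, then mean N = mean C + pk. Taking p as roughly a quarter and assuming k = 1 adds 0.25 to five or six foci, or about 5%. The mean looks normal, yet an affected cell is overcounted by nearly 20%. Evidence for p is limited, so measure both terms in your strain.

Subtracting pk cannot tell you which mothers are affected, and brightness is no proven guide. Solving for C requires another observation of each spot.

Reimage with a mitochondrial matrix marker at 0.2–0.3 µm steps, preferably using endogenously tagged Mdm12 or Mdm34. If you keep Mmm1, accept only spots overlapping or bordering mitochondria in individual slices, ideally with a second subunit present. Report the fractions of spots rejected and cells affected, then plot accepted counts against volume.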